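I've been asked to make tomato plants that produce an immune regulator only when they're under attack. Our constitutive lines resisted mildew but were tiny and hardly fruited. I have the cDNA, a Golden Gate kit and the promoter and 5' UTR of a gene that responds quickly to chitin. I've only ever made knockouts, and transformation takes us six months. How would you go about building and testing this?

I would put the untagged cDNA behind your promoter and its 5' UTR, but test transiently before spending six months. Your main risk is resting expression, since chitin-responsive promoters often also respond to wounding and development.

- Remove internal BsaI and BpiI sites as your kit requires, then assemble promoter, leader, cDNA and terminator in a binary vector with your usual selection. Sequence the whole plasmid.
- Build a second version with the Arabidopsis TBF1 leader, whose uORFs restrain translation until immune activation. This strategy reduced the growth cost of NPR1 in rice.
- Make luciferase versions of both. Keep 35S enhancers away from your promoter, using a nos-driven marker if possible.
- Compare mock, chitin and wounding over 24 hours in Nicotiana benthamiana, then tomato leaves or protoplasts. Agrobacterium itself triggers defence, so background may be exaggerated.
- Check by RT-qPCR that mildew induces the promoter's native gene early, because pathogens can suppress chitin signalling.

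Transform both designs together, aiming for 15 to 20 independent events each. Unlike knockouts, these will vary greatly with insertion site. Keep single-copy, normal-looking plants with low resting expression, and challenge cuttings to get an early answer. Confirm resistance and fruit yield in progeny against null siblings and your constitutive line.

If both designs leak or respond too late, switch to a promoter chosen from mildew-infected tomato expression data.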